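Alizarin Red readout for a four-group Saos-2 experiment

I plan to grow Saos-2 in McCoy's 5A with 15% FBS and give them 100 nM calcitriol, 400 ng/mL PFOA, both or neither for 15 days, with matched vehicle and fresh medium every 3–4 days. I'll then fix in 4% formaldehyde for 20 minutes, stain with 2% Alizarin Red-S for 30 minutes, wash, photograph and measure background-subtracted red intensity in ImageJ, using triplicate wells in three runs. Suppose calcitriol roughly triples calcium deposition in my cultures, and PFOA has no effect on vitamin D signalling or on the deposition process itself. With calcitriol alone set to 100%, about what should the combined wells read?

If PFOA affects neither vitamin D signalling nor deposition, it could still lower staining by leaving fewer living cells after 15 days. However, 400 ng/mL is only about 1 µM, while PFOA typically needs roughly 100 µM or more to kill cultured cells or appreciably slow their growth. Albumin in the 15% FBS will also bind much of it, lowering the free concentration further. Even over 15 days, meaningful cell loss is unlikely with that margin.

Calcitriol should therefore produce its full effect. Vehicle and PFOA-only wells should read roughly 33%, and the combined wells should read **about 100%**, matching calcitriol alone within normal well-to-well variation.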